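To learn whether amyloid clusters form on existing fibrils, researchers inhibit that route and measure how much membrane-damaging activity disappears. One such inhibitor, however, also neutralises finished clusters made from free protein, so these are assigned the wrong origin. Subtraction charges everything a drug does to its nominal target.

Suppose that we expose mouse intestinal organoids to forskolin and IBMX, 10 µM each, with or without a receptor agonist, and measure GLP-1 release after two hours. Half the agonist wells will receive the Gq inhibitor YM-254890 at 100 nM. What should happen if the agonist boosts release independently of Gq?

Predicting no change assumes that the inhibitor touches only one contributor to a combined signal. If it also weakens another, its target gets undeserved credit. Here the receptor's boost corresponds to the fibril route, and forskolin/IBMX-evoked release to the clusters made from free protein. Secretion could fall and falsely implicate Gq.

In the GLUTag cell line, YM-254890 does suppress forskolin/IBMX-evoked release, even at 100 nM and for unknown reasons, while sparing release evoked by 300 nM of the phorbol ester PMA. For organoids, a fall is only a suspicion. First test both stimuli with and without inhibitor, omitting the agonist. Choose one that is spared and still reveals the boost, then measure that boost separately within the vehicle and inhibitor groups.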